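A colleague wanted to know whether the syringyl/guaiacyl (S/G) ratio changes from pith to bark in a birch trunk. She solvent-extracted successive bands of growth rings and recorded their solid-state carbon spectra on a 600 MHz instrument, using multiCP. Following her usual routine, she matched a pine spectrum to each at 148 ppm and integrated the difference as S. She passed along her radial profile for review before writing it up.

The pine reference has its own shoulder near 153 ppm, exactly where S is measured. Birch G lignin probably does not match that shoulder, so the subtraction discards genuine S intensity. MultiCP makes intensities more quantitative, but cannot repair a mismatched template. Her profile may slope the right way, yet she should expect it to be flattened, with ratios about half as large as they should be.

She can reanalyze the existing spectra without the pine. On one representative band, she should fit S at 153 ppm, G at 148.5 and 146.5 ppm, and any overlapping signals, using pseudo-Voigt lines held within about 0.1 ppm of established positions. The essential step is then to freeze positions, widths and shapes, so that only amplitudes change across the trunk. Dividing the S area by the summed G areas gives each ratio. About seven repeats, starting from 90% down to 10% Gaussian character, will show how sensitive the fit is.

Because laboratories have had mixed success, she should also compare inner and outer bands with HSQC.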